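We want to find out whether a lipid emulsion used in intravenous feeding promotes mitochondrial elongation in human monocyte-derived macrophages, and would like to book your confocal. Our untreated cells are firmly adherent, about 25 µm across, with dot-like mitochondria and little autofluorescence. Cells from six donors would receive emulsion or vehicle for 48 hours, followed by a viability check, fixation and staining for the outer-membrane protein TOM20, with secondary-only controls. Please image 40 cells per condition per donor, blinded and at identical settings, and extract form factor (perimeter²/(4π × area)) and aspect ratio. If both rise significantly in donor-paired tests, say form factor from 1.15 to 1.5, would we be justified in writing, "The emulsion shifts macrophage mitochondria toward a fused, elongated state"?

The design has clear strengths. Pairing by donor uses the right unit of replication, blinding limits selection bias, and the viability check addresses gross toxicity. Secondary-only controls, provided they include treated cells, would reveal any new autofluorescence.

The remaining question is whether the shape measurements mean the same thing in both arms. The favourable description applies to untreated cells, but macrophages given a lipid emulsion for 48 hours can be expected to accumulate droplets. In a cell about 25 µm across, these could occupy much of the cytoplasm and crowd mitochondria into the narrow spaces between them.

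That matters because a confocal resolves roughly 250 nm laterally and considerably less well in depth. Separate dots packed more closely than this would be segmented as one object, and a row of them around a droplet would resemble a curved tubule. Two touching circles have an aspect ratio near two and an ideal form factor of two, somewhat less after blurring. Merging only a fraction of the dots into pairs and chains could therefore move the mean from 1.15 to 1.5 without any fusion.

Agreement between the two metrics offers little reassurance, since the same merging raises both. Identical settings would not prevent it, and it could recur in all six donors. A droplet stain would show where crowding occurs, but could not settle the matter, because mitochondria beside droplets may also truly elongate. The claim needs evidence that the apparent tubules have a continuous interior, which confocal TOM20 outlines cannot supply.

I would not accept the proposed sentence on these measurements alone, as they would show only that TOM20-positive objects appear more elongated. I recommend keeping the imaging and adding one live-cell test in both arms, using matrix-targeted photoactivatable GFP to see whether signal activated at one end of a structure spreads promptly along it. If it spreads through longer structures in treated cells, "a fused, elongated state" would be justified.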